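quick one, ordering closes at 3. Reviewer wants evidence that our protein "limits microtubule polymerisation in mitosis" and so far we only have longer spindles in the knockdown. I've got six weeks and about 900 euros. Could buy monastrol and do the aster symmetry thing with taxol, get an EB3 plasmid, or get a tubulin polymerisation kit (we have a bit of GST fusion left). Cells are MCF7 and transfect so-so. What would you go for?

Get the EB3 plasmid, with a bright tag such as GFP or mNeonGreen, provided you can use a heated microscope that takes a frame every second or so. The reviewer is asking about polymerisation in mitosis, and comet speed in mitotic cells is the most direct measurement of the three. So-so transfection is fine because you only need 15 to 20 dim cells per condition in each of three experiments. Addgene is cheap, but the transfer agreement can be slow, so ask neighbouring labs today as well.

Knock down as usual, transfect EB3 about 24 hours before imaging, and film a single plane of metaphase cells at 37°C every 0.5 to 1 second for a minute. Measure speed and comet number with kymographs or TrackMate, using astral comets if the spindle is too crowded. Avoid bright cells, since excess EB3 alters dynamics, and include a second siRNA or a rescue. Try a control pilot in the first fortnight, and if expressing mitotic cells are too rare, enrich them with an overnight RO-3306 block and release.

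I'd add a small vial of monastrol, which should fit the budget. At 100 µM for four hours it gives monopoles in which comets are easier to track, and fixed aster size provides a backup. Aster symmetry with taxol can't establish "limits", because losing a protein that promotes assembly can also give lopsided asters that taxol rescues. That may not hold in every system, so check any asymmetry against your comet speeds. If you have no live imaging, I'd get the direction from regrowth after an hour on ice, including a time zero, alongside spindle tubulin intensity and cold stability.

Skip the kit. It would eat much of your money and probably all your fusion protein, GST dimerisation can mislead, and even a positive result says nothing specific about mitosis.

If growth speed is unchanged, the protein could still act on catastrophe or nucleation, so check comet lifetime and number. Failing that, soften the claim to "limits spindle length".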